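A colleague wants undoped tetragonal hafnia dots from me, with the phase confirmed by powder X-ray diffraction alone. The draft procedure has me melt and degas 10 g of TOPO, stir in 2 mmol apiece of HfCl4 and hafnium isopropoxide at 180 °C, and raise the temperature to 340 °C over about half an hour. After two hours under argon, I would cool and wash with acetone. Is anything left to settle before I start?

An electron beam can turn these dots monoclinic, but that familiar worry doesn't apply to an X-ray measurement. I'm less comfortable with treating the half hour of heating as mere preparation. Once all the ingredients are together, heating time is reaction time, and the first crystals to appear can set the form of the batch.

For this recipe, those first crystals probably appear somewhere above 200 °C and extend into rods. The draft gives monoclinic material, so the diffraction pattern would truthfully tell me that I had wasted the precursors.

I need to rewrite the addition. The tetragonal phase comes from putting the mixed solids into TOPO that is at 340–390 °C beforehand. I'll weigh 0.64 g of chloride and 0.95 g of isopropoxide adduct in the glovebox, mix them and seal the vessel. Only when the solvent reads 340 °C will I empty it into the rapidly stirred flask, with argon flowing outward and a shield up in the hood. If my colleague prefers slightly smaller dots, I can add at 390 °C without losing the phase.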